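Does a weak signal mean that little target is present? Consider lipoarabinomannan, a glycolipid from mycobacteria. A pair of antibodies detects the purified molecule at lower concentrations after alkali has clipped off its ester groups. Those groups probably stand in the way of binding.

Consider also Basigin, a surface protein of fruit fly larvae. An antibody finds it in living epidermis but misses it there after fixation, while still labelling neurons. The reason is unknown, although fixation may obscure the site. In each case, the condition of the sample changes the signal from an unchanged supply of target.

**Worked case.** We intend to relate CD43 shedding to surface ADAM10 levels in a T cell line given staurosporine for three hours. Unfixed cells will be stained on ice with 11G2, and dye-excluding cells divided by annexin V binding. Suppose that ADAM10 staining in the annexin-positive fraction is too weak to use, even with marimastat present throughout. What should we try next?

The groups differ in the immediate environment of the only site being measured. If that environment blocks the site, the protein will seem to have left. Apoptotic cells here resemble the ester-bearing glycolipid or the fixed epidermis, while live cells offer the same false comfort as the neurons. The probable obstruction is the membrane itself, toward which exposed phosphatidylserine draws the epitope. Dividing shedding by this signal could greatly inflate the activity per molecule. Neither earlier cure applies, since alkali would ruin the cells and staining is already done unfixed.

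Because 11G2 staining all but disappears during apoptosis while ADAM10-dependent shedding grows, it cannot be the sole measure of abundance. Turn next to an extracellular tag or an antibody against another extracellular site. This too could be obscured, so validate it with knockout cells and surface biotinylation. For both reagents, calculate (apoptotic signal − apoptotic background) / (live signal − live background). A far smaller value for 11G2 would favour masking, and matching decreases would favour true surface loss.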